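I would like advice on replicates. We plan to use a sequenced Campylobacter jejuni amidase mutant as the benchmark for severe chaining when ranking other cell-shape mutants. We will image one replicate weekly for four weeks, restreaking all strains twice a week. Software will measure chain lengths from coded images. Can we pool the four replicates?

Scorer bias would be most people's concern, but coded images and automated measurement take care of it.

Your standard, though, is a continuously growing culture. Repeats estimate one quantity only if the material stays the same, and an impaired strain may improve as it is propagated. Your last replicate will be about six passages beyond your first. A weakening benchmark would make stable mutants look increasingly severe, and pooling would disguise that trend as scatter.

The amidase mutant can lose much of its chaining and growth defect in roughly five passages while its sequence reveals no suppressor. Why is unknown, so establish its severity directly in minimally passaged cells.

Freeze aliquots of several independent isolates immediately, rebuilding the mutant if you have only passaged stock. Start each replicate from a new aliquot with minimal regrowth. Separately, passage the isolates and parent eight times, covering your four weeks, and compare early and late chain-length distributions side by side. Pool only replicates with matching passage histories, and if the longest chains vanish with passage, use the earliest stocks as your benchmark.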